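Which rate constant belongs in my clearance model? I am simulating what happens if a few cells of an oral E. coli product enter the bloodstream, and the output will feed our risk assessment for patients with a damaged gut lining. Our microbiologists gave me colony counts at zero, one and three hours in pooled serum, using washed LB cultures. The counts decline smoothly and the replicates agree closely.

Most people would fit a line to the log counts and use its slope. Here that slope could have the wrong sign. E. coli that dies in serum after growth in LB can multiply after growth in glucose minimal medium, and your model concerns cells arriving from the gut. In limited mouse evidence, those behave more like minimal-medium cultures.

Ask for the assay to be repeated on separate days with parallel cultures in LB and M9 containing 0.4% glucose, without iron, yeast extract or casamino acids. Cells should be matched for growth phase, washed and put into serum without recovery in broth. Where feasible, add uncultured bacteria from fresh feces of germ-free mice colonized with the product for five days. That check matters most if the media disagree.

For each condition, calculate F = CFU(t)/CFU(0) without capping it at one, then the average net rate k = ln(F)/t. Use the highest k in normal serum for your cautious scenario, and let the model accept positive values. A positive rate flags a hazard but does not establish that patients would become ill.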